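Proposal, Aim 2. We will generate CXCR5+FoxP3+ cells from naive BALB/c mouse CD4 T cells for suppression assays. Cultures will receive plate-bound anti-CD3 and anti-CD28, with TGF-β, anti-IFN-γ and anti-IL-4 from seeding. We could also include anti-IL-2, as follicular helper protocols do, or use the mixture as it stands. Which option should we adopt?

Review: The first option borrows a step from a cell type that has only one of your two markers. Such a step was chosen without regard to the other marker, and can remove something that it depends on.

IL-2 restrains CXCR5 when added, but the amount these cells secrete permits CXCR5 and supports FoxP3. Neutralising it would shift your harvest towards CXCR5+FoxP3− cells, costing you suppressors.

Take the second option, because TGF-β induces both markers unaided. Start at 5 ng/mL, with 10 µg/mL of each blocking antibody, and titrate. Seed 4×10⁴ cells per 200 µL well and leave IL-2 alone. Keep out IL-6 and IL-21 too, since they erode culture-induced FoxP3, even though Tregs from immunised mice tolerate them. Sort on day 3.5 without replating, and check your yield in a pilot, since the usual 40% or more double-positives applies to C57BL/6 cells and BALB/c may differ.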